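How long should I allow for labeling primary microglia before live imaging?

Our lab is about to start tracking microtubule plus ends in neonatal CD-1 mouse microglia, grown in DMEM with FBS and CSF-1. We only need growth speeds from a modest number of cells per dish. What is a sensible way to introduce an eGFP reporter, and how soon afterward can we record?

Plus-tip tracking needs very little reporter, and single-stranded AAV-DJ provides enough after two days in neonatal mouse microglia given serum and CSF-1. Defaulting to a specialized capsid and 5-7 days costs needless time. Start with CBh-driven plus-tip eGFP at an MOI of 5 × 10^4. Results are mixed across labs, so on your first attempt compare virus-only cells with untreated and LPS controls for survival and inflammatory markers. You should find trackable comets without cell loss or activation. When you do, make 48 hours your standard recording time.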